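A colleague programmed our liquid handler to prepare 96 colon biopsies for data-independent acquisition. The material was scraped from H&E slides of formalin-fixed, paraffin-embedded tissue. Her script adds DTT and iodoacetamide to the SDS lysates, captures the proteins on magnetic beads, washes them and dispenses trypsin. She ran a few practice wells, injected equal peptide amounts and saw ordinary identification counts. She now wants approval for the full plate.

These lysates still contain eosin when the robot reduces and alkylates them. That dye is the suspected reason this sequence can forfeit up to four fifths of the peptides, a shortfall that equal injections conceal. Reorder the script: bind to the beads in about 70% acetonitrile, rinse twice with 70% ethanol and once with acetonitrile, then resuspend, reduce, alkylate and digest. Recovery should return to roughly unstained levels. Changing acquisition mode cannot prevent a preparation loss. Its size in colon is uncertain, so compare fluorometric yields from matched stained and unstained sections in both orders before approval.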